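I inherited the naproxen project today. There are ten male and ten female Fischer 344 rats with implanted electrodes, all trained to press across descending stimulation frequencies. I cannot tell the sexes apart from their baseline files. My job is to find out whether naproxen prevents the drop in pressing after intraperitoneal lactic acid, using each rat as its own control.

My first instinct is to mix one bottle of acid for everyone. But those files tell me nothing about acid sensitivity. At 1 ml/kg, females of this strain may lose as much maximal rate at 1.8% as males do at 5.4%. A weak bottle would flatter naproxen in males. The strong one could all but stop the females pressing after one exposure and leave them below baseline two weeks on, harming them and spoiling their later sessions. I am ruling out 5.4% for females.

Support for that slow recovery is slim, and other labs get mixed results on sex, so I need to see what our rats do. Once baselines are steady, I will step the concentration upward in a few of each sex, subtract postinjection maximal rate from preinjection maximal rate, and pick strengths giving similar, partial drops.

Before any retest, I will compare the rat with its original baseline, since that day's subtraction would hide a lingering deficit. I will counterbalance naproxen doses and report each sex separately, with its acid strength.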